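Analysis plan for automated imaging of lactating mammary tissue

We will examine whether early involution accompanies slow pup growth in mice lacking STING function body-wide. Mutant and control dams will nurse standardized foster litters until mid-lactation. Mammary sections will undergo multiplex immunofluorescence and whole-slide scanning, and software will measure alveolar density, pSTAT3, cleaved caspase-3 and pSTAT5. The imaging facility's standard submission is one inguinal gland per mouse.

We will submit both thoracic #3 and inguinal #4 from every dam. In these mutants, #3 involutes while #4 keeps normal markers, so even an exhaustive scan of #4 would miss it. Genotypes will be compared within position, with dams as replicates, and regional differences tested by comparing each dam's #3-minus-#4 value between genotypes. Our bet is that losing #3 costs the pups some growth. We will score involution where alveolar loss accompanies higher pSTAT3 and cleaved caspase-3 and lower pSTAT5, and will not declare it absent from #4 alone.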